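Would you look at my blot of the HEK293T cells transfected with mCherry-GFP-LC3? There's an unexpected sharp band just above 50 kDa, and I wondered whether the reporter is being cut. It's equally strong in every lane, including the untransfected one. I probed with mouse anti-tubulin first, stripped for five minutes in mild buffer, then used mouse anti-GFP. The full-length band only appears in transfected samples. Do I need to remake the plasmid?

No, keep the plasmid. From your description, that band is almost certainly leftover tubulin signal. It can't be cleaved reporter if it's in untransfected cells, and tubulin runs at 50 to 55 kDa. A short, mild strip often leaves primary antibody behind, which your anti-mouse secondary then detects again.

To confirm, probe a fresh blot with anti-GFP alone. The band should disappear, and if it stays, it's antibody cross-reactivity. This is worth doing because a real mCherry-GFP cleavage product runs near 55 kDa and could be hidden underneath.

Next time, probe for GFP first and use a total protein stain or rabbit anti-GAPDH for loading.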